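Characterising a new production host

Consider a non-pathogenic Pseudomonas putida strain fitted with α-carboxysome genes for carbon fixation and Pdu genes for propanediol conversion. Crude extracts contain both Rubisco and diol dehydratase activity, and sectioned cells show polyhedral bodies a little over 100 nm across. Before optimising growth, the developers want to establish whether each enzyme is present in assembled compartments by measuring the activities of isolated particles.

An isolation procedure determines which particles are available to assay. Co-expressed α-carboxysomes and Pdu compartments may exchange shell proteins and reach similar dimensions, yet the standard preparation for either can lack detectable activity from the other. A working pathway could thus be mistaken for a packaging failure.

The culture must be divided while the cells are still intact. One portion undergoes the complete carboxysome procedure of sonication, pelleting and sucrose-gradient centrifugation. The other undergoes the complete Pdu procedure of high-salt detergent and lysozyme treatment followed by differential centrifugation. Neither should be modified, because the feature responsible for selective recovery has not been identified. Rubisco and dehydratase are then measured in each product, giving four measurements. Shell immunoblots and electron microscopy establish what particles are present and whether they are intact.

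Selective recovery is documented for this pair in Salmonella alone. In P. putida, it must be checked by subjecting strains with just one operon to both procedures. No enzyme should be called unencapsulated until the lysate and discarded fractions have been examined.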